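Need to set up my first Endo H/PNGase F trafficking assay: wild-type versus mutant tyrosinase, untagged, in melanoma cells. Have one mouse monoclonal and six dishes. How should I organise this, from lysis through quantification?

I'd use the six dishes as three independent wild-type/mutant pairs, transfected on different days, and split each lysate into mock, Endo H and PNGase F reactions. First check that your line lacks endogenous tyrosinase, because the antibody won't distinguish it from yours. Blot spare untransfected cells, and if they're positive, use a knockout or a negative line such as A375. Check that the mutation lies outside the epitope, too, and whether the epitope spans a glycosylation site. PNGase F converts glycosylated asparagine to aspartate, so an overlap can leave that lane faint or blank even if the antibody doesn't need the glycan.

At 24 to 48 hours, wash with cold PBS and lyse each 6 cm dish in 150 µl of 50 mM Tris pH 7.5, 150 mM NaCl and 1% Triton X-100 with protease inhibitors. Leave on ice for 30 minutes, spin at 16,000 g for 10 minutes and measure protein by BCA.

Denature 60 µg in 30 µl with 0.5% SDS and 40 mM DTT at 95 °C for 10 minutes, then cool and split three ways. Make each up to 20 µl with the appropriate supplied buffer and 1 µl of enzyme, or water for the mock. Include 1% NP-40 for PNGase F, which SDS inhibits. Incubate at 37 °C for one to two hours, with RNase B digests as Coomassie controls.

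Run each pair's six reactions on one 8% gel, and take the first pair through blotting before committing the others. Expect mature tyrosinase around 75 to 80 kDa, the ER form near 70 and deglycosylated protein around 55 to 60. Mature tyrosinase retains some Endo H-sensitive glycans, so count a partial shift as post-ER, and only the band near the deglycosylated size as fully sensitive.

Using unsaturated images, subtract background and divide the resistant signal by total tyrosinase within each Endo H lane. Plot all three pairs. A consistently lower fraction in the mutant supports ER retention. Compare abundance separately, normalised to total protein, since retained mutants are often degraded. Use the PNGase F lanes for this only if your first blot shows that the signal holds up after digestion. Otherwise, sum all the tyrosinase bands in each mock lane.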